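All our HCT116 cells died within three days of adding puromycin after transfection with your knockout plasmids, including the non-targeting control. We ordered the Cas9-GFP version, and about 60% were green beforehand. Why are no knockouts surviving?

The Cas9-GFP version most likely has no puromycin resistance gene, so the drug killed transfected and untransfected cells alike. That explains why the non-targeting control died too. You can confirm this on the plasmid map.

Your 60% transfection is good, so repeat it without puromycin and sort GFP-positive cells at 48 to 72 hours, one per well into 96-well plates. Keep some of the pool to check editing by Sanger sequencing. Without a sorter, dilute to about 0.5 cells per well and screen a few dozen clones after two weeks.

If you prefer drug selection, use the Cas9-puromycin version or co-transfect a resistance plasmid. Start about 1 µg/ml at 24 hours and stop after two to three days, once untransfected controls are dead, because resistance is transient.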